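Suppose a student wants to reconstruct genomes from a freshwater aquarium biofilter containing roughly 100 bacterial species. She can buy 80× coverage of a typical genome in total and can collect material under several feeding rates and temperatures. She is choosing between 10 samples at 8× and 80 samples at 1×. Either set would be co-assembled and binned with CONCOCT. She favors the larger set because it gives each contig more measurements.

**1. Will the extra measurements help CONCOCT?**

She should expect them to hurt. With total depth held constant in simulated communities, CONCOCT, MaxBin and MetaBAT all bin less accurately as samples multiply. Their handling of nearly empty coverage values may contribute.

**2. What would suit 80 samples better?**

MetaGen would. It treats each contig's raw counts as a draw from a mixture of multinomials, and it gains accuracy from the finer split, probably because species' profiles become more distinct. Near 1×, expect a lead of roughly 0.2 or more in adjusted Rand index. It does struggle with species that keep the same abundance ratio under every condition.

**3. How should she choose?**

Outcomes are not uniform across laboratories, so she should simulate her 80× budget over 5, 10, 20, 40 and 80 realistically varying samples. For several seeds, she should compare both programs on precision, recall and adjusted Rand index. Unless that favors another design, she should give CONCOCT 10 samples from contrasting feeding rates and temperatures, each with its own coverage profile.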